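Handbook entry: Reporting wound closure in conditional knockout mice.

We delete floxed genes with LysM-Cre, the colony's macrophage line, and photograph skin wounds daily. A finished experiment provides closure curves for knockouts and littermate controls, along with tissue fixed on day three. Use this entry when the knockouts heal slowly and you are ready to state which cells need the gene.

Most people would write "required in macrophages", but LysM-Cre also deletes in neutrophils and monocytes, which littermate controls cannot reveal.

1. Examine day-three wounds carrying a Cre reporter, because the labeled population varies with tissue and time.
2. Identify cells with independent markers, so that the reporter does not define their identity.
3. Calculate each type's labeled fraction and the macrophage share of all labeled cells, which show reach and specificity.
4. Name every substantially labeled type in your conclusion, since any could delay healing. Narrow the claim only with a verified driver that separates them.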